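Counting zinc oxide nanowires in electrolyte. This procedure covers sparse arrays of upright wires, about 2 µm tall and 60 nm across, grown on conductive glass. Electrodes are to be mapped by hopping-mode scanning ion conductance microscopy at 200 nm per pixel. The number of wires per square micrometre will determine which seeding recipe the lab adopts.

A quick vertical count could reject a good recipe. Bare porous silicon needles vanish from such scans, so zinc oxide needs checking.

1. Scan a spare patch of known height vertically, ideally with pixels of 25 nm or less and the smallest stable current drop, to favour detection.
2. Compare it with untouched neighbours by electron microscopy, because flatness does not prove absence.
3. If the wires register intact at full height, count with exactly those settings.
4. Otherwise, tilt the pipette and hopping axis to about 33° above the glass, hop over 3.7 µm for clearance, and count in unshadowed areas.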